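An anatomist would naturally assume that a compact tracer injection labels only pathways from that spot. Yet tracer in the mouse cerebellar nuclei can reach nearby parabrachial neurons, probably along a fibre bundle, and light up their connections too. Whenever a marker can migrate, its final distribution may exaggerate the original one.

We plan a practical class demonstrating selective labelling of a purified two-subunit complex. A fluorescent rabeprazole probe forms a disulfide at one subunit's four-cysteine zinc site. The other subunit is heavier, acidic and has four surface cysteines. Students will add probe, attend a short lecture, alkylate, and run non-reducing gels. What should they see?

An exchangeable label is left time to wander, so the reasoning carries over, although the mechanism differs.

| Role | Brain | Complex |
|---|---|---|
| Intended site | Cerebellar nuclei | Zinc site |
| Escape route | Probably a tract | Disulfide exchange |
| Recipient | Parabrachial neurons | Partner's thiols |
| False finding | Extra connection | Extra target |

Students should see a dim, blurred target and a fluorescent partner, and would wrongly judge the probe unselective.

To show selectivity, cap free thiols with N-ethylmaleimide (NEM) beforehand and label for only minutes. One fact must simply be learned: zinc largely protects its ligands from NEM, yet they still capture the probe. Mix 10 µL each of 0.2 mg/mL protein and fresh 40 mM NEM, and leave for 10 minutes at room temperature. Add 10 µL of 3 µM probe directly, and after 2.5 minutes add non-reducing sample buffer and load the gel.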